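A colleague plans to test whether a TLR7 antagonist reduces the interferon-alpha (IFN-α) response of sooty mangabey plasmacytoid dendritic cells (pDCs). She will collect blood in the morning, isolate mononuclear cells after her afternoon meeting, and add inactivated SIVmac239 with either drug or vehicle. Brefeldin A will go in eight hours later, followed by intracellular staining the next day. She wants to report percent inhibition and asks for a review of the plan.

Inhibition is hard to measure if the vehicle wells barely stain. Mangabey IFN-α mRNA rises several hundredfold within two hours and then declines. Anecdotally, late brefeldin A detects fewer responding pDCs, and a few hours' wait before stimulation leaves mangabey pDCs much less responsive.

She should stimulate promptly, add 10 µg/ml brefeldin A two hours later, and stain at 18 hours with unstimulated controls. If vehicle wells stay weak, she should compare immediate with four-hour-delayed processing in several animals, blocking at two, four or eight hours, and settle the schedule before calculating inhibition.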